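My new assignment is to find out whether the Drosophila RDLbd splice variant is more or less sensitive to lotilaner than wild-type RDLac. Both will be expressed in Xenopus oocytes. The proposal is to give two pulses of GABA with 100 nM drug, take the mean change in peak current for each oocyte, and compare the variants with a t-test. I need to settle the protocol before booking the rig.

The two-pulse mean is the weak point. With 1 μM GABA, previously unexposed RDLac responds to this dose with a first peak averaging about 30% above baseline and a second about 30% below. My sensitive reference would score near zero. If RDLbd simply lacked the rise, I could call it more sensitive even with identical potency. I can't assume either way whether RDLbd overshoots, so I need one experiment for onset and another for potency.

For onset, I'll work through these steps.

1. I'll choose a matched, low activation level, around EC10 or less, to limit desensitization. That means 1 μM GABA for RDLac and a concentration taken from RDLbd's own GABA curve.
2. I'll hold drug-naive cells at −80 mV and give five 30-second GABA pulses at one-minute intervals, requiring steady, clearly measurable final responses.
3. I'll add 100 nM lotilaner to at least two more pulses, with no presoak. Each peak and each 30-second current gets normalized to its counterpart in baseline pulse five.
4. Separate wild-type RDLac cells will get 100 nM fipronil, which must inhibit from the outset. Other cells of each variant will get 100 nM inactive enantiomer of known chiral purity, which should average within about 10% of baseline. A small sag might mean desensitization or a little active contaminant.
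5. I'll average by pulse number over about ten cells per group, since the rise differs greatly between oocytes.

If a variant's first peak is at or below the enantiomer's and later peaks fall, I'll call that ordinary onset. If it rises before inhibition appears, I'll keep the pulses apart.

For potency, I'll run preincubated, cumulative dose curves with matched timing and comparable GABA activation. RDLac should give about 25 nM at 10 μM GABA. I'll base the sensitivity comparison on those IC50s and report each variant's first-pulse behavior beside them.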